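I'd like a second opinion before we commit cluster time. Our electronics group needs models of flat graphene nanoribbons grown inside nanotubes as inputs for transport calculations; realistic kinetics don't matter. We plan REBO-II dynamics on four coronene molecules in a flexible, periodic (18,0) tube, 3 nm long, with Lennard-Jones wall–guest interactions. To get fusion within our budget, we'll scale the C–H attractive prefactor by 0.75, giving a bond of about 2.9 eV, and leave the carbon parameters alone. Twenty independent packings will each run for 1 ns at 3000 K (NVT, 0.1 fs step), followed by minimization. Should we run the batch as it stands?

Since kinetics don't matter, I need to ask whether the shortcut changes the product. The 0.1 fs step is adequate for hydrogen at 3000 K, and purely Lennard-Jones coupling prevents guests from bonding to the wall, so neither worries me.

Weakening the C–H bond is different. Hydrogen must leave for coronenes to fuse, but it also caps the edges that keep a ribbon open and flat. The scaling weakens those edge bonds just as much. With H–H unchanged at about 4.5 eV, breaking two 2.9 eV bonds to make hydrogen gas costs only about 1.3 eV, before counting entropy or new carbon bonds. At 3000 K, I expect extensive stripping to be favored, and keeping the hydrogen in the periodic cell won't reliably restore the edges.

What would the bare carbon do? An (18,0) tube is about 1.41 nm across. Subtracting a graphitic gap on each side leaves about 0.73 nm, a comfortable diameter for an inner tube, whereas a flat ribbon of coronene width is a tight fit. The 96 guest carbons could eliminate dangling bonds by curling and closing. I therefore think tubular fragments, cages or disordered curved structures are considerably more likely than flat ribbons. Minimization won't undo that connectivity, and twenty packings would all share the bias.

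I would not run the batch as it stands. Because only the final structures are needed, I would build hydrogen-terminated ribbons directly inside the tube, with a cell length that closely matches both periodicities, and relax them with unmodified REBO-II and the same wall interactions. Before passing them on for transport, I would check that the chosen width stays flat in this tube.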